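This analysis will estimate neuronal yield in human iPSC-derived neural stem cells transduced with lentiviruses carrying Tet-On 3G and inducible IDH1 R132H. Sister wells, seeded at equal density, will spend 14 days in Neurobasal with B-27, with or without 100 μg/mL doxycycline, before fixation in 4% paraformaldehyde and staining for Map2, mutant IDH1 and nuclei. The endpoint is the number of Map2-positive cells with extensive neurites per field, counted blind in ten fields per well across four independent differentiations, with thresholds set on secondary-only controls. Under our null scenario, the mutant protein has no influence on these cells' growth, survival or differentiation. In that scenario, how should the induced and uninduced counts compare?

I first want to check the inducer, since it differs between the wells even if the mutant protein does nothing. Doxycycline at 100 μg/mL is roughly 200 μM. Tet-On 3G is generally saturated by 0.1 to 1 μg/mL, so this is at least a hundredfold excess. Doxycycline also inhibits mitochondrial ribosomes, with effects appearing at a few μg/mL and impaired growth and survival common at tens of μg/mL.

Could the cells ride that out? Existing respiratory complexes turn over in days, so they would run down well within 14 days, just as differentiating neurons become more dependent on respiration. Albumin in B-27 will bind some drug, and some will decay between feeds, but I cannot see either removing a hundredfold excess. My endpoint needs both survival and extensive neurite growth, making it especially vulnerable.

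I therefore expect substantially fewer Map2-positive cells with extensive neurites in the induced wells under the null, possibly very few, through doxycycline toxicity alone. I would titrate down to the lowest dose giving good mutant IDH1 staining, probably 0.1 to 1 μg/mL, and run Tet-On-only cells with and without that dose before attributing any deficit to R132H.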